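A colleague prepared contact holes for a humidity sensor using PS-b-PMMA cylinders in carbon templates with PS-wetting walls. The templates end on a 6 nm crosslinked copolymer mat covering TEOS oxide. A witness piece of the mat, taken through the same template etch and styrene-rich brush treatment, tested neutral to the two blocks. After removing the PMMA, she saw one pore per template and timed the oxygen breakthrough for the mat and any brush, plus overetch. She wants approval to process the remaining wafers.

Her etch budget is reasonable, and she can proceed.

A much larger allowance is needed when PS-wetting walls meet a floor that prefers PMMA. Exposed TEOS can behave that way even after receiving a styrene-rich brush. It gathers PMMA blocks against itself, their PS partners accumulate overhead, and tens of nanometers of polymer end up beneath an apparently open pore.

In her templates, however, the copolymer touches a neutral mat. Its neutrality was established after the processing that might have altered it, so the floor has no preference that would build a separate PMMA layer. Etching for a thick plug would consume mask and could widen the contacts for no benefit.

She should keep the time at the combined mat and brush thickness divided by the in-hole rate, with her existing overetch. The directional oxygen step is followed by the fluorocarbon etch and mask strip. The expectation of little residue over neutral template floors comes from simulation, and her normal inspection of contact opening and diameter will show whether the margin is adequate.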